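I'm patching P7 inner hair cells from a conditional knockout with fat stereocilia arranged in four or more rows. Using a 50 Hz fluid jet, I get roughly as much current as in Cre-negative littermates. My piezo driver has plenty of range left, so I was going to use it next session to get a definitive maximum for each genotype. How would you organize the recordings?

Leave that spare range unused, because these bundles may come apart before all their channels respond. Choose a drive that keeps the rows together, and play the same burst before and after a step toward the tall edge. Try 100 ms at a quarter of peak drive, increasing the step's strength gently until the second response levels off. A second-to-first peak-to-peak ratio over one suggests your usual stimulus misses current. Report both responses and their ratio by genotype, using the largest repeatable current as your estimate. Validation is sparse, so also run sweeps lacking the step.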